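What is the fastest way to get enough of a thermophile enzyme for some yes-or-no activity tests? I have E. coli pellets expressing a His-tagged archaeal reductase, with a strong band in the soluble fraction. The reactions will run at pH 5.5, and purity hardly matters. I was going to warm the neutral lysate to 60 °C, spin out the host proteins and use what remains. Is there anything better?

Best answer: Skip the heating and use the tag. An enzyme can stay dissolved through heat at neutral pH and then largely precipitate in acid, so good substrates score as negatives.

Lyse in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C. Clarify, bind to a little cobalt or nickel resin, and wash with neutral buffer. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, since acidic elution can lower recovery. If your enzyme needs a chelatable metal, use about 240 mM imidazole instead of EDTA and desalt. Acidify only when assembling reactions, and measure the final pH.

The evidence against heating is thin and concerns one reductase, so check your own preparation. Hold an aliquot at the final pH, concentration and temperature for the full assay time. Centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm turnover of a known substrate. A gel run before acidification cannot show this loss.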